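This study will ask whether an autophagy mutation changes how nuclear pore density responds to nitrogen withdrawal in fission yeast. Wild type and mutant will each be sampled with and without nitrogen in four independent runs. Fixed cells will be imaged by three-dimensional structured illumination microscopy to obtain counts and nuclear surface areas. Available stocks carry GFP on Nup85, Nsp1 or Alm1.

Strains. All four groups will carry Nup85-GFP. Filling groups from whichever stocks are convenient could create a false effect, since counts differ reproducibly among strains with different tagged nucleoporins. Whether this reflects reporting or real pore differences is unresolved. Alm1 is excluded because it misses about half the pores.

Primary outcome. Every run will include fed wild type as its control. Detection settings will be locked, and comparisons restricted to matching cell cycle stages. Each count will be divided by surface area and then by the run's mean control density. We will report these ratios by run and compare the starved-to-fed change between genotypes. Raw densities will accompany them, as normalization has no demonstrated advantage.

Interpretation. Undercounting increases with density, and probably with clustering, even with a common marker. We will therefore measure total nuclear fluorescence per area from unreconstructed images. A decrease in counts alone will not be described as pore loss.

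Confirmation. A marker's offset may not stay constant during starvation. Any central finding will be repeated with Nsp1-GFP in all four groups.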